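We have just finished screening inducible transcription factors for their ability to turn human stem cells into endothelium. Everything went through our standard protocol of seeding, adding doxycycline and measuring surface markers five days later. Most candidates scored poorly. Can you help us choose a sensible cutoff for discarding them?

Any cutoff now could discard factors that simply need different handling. Expect ETV2, for example, to convert roughly a third of cells in LaSR basal but most in plain DMEM/F12. Rescreen everything in both, plus mTeSR.

Within each medium, leave some wells alone and split others on day 2 to about 18,000 cells/cm², using laminin-511 fragment, 5 µM Y-27632 and uninterrupted doxycycline. Splitting can raise SOX17's VE-cadherin score around tenfold, although how widely that applies is uncertain. Discard only candidates that are expressed yet remain poor across media, densities and induction lengths.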